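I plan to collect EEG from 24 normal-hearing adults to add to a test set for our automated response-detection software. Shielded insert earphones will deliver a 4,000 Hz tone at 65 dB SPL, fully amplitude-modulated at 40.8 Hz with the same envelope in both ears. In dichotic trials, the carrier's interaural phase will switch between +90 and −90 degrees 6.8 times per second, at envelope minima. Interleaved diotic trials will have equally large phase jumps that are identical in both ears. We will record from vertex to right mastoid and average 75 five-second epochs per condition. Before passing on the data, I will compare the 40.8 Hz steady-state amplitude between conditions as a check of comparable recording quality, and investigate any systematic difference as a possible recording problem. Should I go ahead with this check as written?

What does this check assume? It assumes that the two conditions should produce the same 40.8 Hz response when the recording is sound. If the brain responded differently to them, I could mistake physiology for a technical fault.

Could the interaural switches produce such a difference? With a low-frequency carrier, they could. Shifts in perceived position might disturb the steady-state response, and because 6 × 6.8 = 40.8, the sixth harmonic of a switching response would fall in the very bin being compared. But that requires sensitivity to interaural phase in the fine structure, which in humans disappears at around 1,400 to 1,500 Hz. Your carrier is 4,000 Hz. Listeners can use envelope timing differences there, but your envelopes are identical in both ears.

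Might the jumps affect each ear separately? Abrupt phase changes can spread energy across frequencies, but yours occur at the minima of a fully modulated tone, where the amplitude is zero. The diotic trials also contain equally large jumps, so I would expect any residual effect to be matched.

Could electrical pickup imitate a response or conceal a poor one? Shielded inserts at 65 dB SPL make that unlikely, and pickup following the envelope should be alike in both conditions. The one-sided montage is also common to both, while interleaving spreads drowsiness and electrode drift evenly between them.

Would I miss a real recording problem? A fault affecting both conditions equally would pass, but your stated purpose is to establish comparability. For that, the response near 40 Hz is robust in waking adults, and 75 × 5 = 375 seconds per condition in 24 people, each serving as their own control, should reveal a substantial imbalance.

Would I go ahead, then? Yes, run the check as written. I am confident that the amplitudes should agree within measurement noise, and a systematic difference would be worth investigating as a possible recording problem.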